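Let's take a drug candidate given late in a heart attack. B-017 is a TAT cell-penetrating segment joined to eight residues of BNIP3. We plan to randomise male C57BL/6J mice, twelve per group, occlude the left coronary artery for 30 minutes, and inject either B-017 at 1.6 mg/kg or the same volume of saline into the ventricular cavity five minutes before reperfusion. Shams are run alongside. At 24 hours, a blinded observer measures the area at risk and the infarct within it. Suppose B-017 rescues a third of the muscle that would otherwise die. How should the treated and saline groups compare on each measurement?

We should find the same area at risk in both groups, but an infarct about a third smaller with B-017. If, for illustration, saline mice lose 45% of the area at risk, treated mice should lose about 30%. With 40% of the left ventricle at risk, those infarcts would occupy 18% and 12% of the ventricle. Shams should have essentially no infarct.

The area at risk is the territory that loses its blood supply, so it depends on where we tie the artery and how the vessel branches. An injection 25 minutes into the occlusion changes neither, and randomisation should balance the surgical variation. The infarct, however, is still developing. Some injured cells die only after flow returns, and a peptide already circulating can reach them at that moment. We therefore express infarct size as a fraction of each animal's area at risk.

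We might wonder whether the TAT segment, or simply giving a peptide, contributes to the protection. That would matter for assigning the effect to the eight BNIP3 residues, but here we are comparing the whole candidate with saline, and a third of the muscle is saved whichever part does the work. Both groups also receive the same puncture and fluid volume.

Individual values may overlap, but with a rough standard deviation of eight to ten percentage points, twelve mice per group should usually resolve our fifteen-point difference.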